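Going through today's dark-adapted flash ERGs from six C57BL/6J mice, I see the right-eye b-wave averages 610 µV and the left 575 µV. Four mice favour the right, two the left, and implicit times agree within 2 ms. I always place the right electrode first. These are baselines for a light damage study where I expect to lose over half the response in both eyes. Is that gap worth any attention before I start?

No, that gap is fine, and you can go ahead. A difference of 35 µV is about 6%, well within normal variation between eyes in mouse ERGs. A four to two split is what you'd expect by chance, and the matching implicit times are reassuring. Your expected loss is around 300 µV or more, over eight times the gap.

Placing the right electrode first could contribute a little through contact or gel thickness, but these data don't show that it does. Keep the same order and express each eye's response as a fraction of its own baseline, so any consistent side bias largely cancels. Since both eyes will be exposed, average the two fractions and treat the mouse as your experimental unit.

Variation between sessions usually matters more, so match the overnight dark adaptation, time of day, anaesthetic dose and time from induction to recording, and hold body temperature near 37 °C. If one eye reads more than about 20 to 30% below its partner, check the pupil and reseat the electrode before accepting it. After exposure, such a difference may be real, because the eyes can receive unequal light.

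The one thing I'd check before starting is the exposure itself. C57BL/6J mice are quite resistant to light damage because they are pigmented and carry the RPE65 Met450 variant, which slows rhodopsin regeneration. If your expected loss comes from this strain on your rig, you're ready. If it comes from an albino protocol, pilot it on two or three spare mice with dilated pupils and record a week later.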